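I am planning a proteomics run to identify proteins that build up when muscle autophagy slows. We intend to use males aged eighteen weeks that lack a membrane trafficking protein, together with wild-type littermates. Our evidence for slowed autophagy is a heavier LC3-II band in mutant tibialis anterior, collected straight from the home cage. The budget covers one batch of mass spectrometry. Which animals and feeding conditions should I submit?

Submit muscle from the feeding condition in which you can demonstrate reduced flux. Your heavier band might reflect increased autophagosome production, in which case you would misread the whole protein list. Settle that with colchicine first.

1. Let a wild-type pilot determine the design. With chow available, deliver colchicine at 0.4 mg/kg, or vehicle, by intraperitoneal injection at 0 and 24 hours. Remove the tibialis anterior at 48 hours and blot it. Expect more LC3-II with the drug, but verify this, because the fed response is not seen everywhere.
2. Power the comparison using that variance. Groups of five are adequate only for a large defect.
3. Treat fed mutants and littermates with drug or vehicle in the same way. After a clear pilot response, this can expose a basal defect with no fasting at all.
4. Include corresponding arms fasted during treatment if the pilot was negative or you want proteins cleared by induced autophagy. A larger dose is no substitute, since mice can die at 0.6 mg/kg.
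5. Have any fast explicitly approved. Weight loss can approach 20% over 48 hours and reach humane endpoints. Provide water and use a closely watched pilot to find the minimum duration giving accumulation. Your males are of an age used before, but frail mutants may not withstand it.
6. Put both genotypes on each gel, at around 100 µg per lane, and express LC3-II relative to a loading control.
7. Compute flux = colchicine mean − vehicle mean for every genotype and diet, then test the genotype-by-colchicine interaction separately by diet.
8. Support a deficit with autophagic vesicle counts by electron microscopy, and measure LC3 mRNA for transcriptional changes. On its own, p62 is unreliable because fasting can elevate it.

Send vehicle-treated muscle of both genotypes from the condition showing the deficit. If that is fasting, interpret the candidates in terms of induced flux alone. If fed wild types never accumulated LC3-II, basal flux is still undetermined, and you can pursue it in myotubes using 200 nM bafilomycin A1 for 3.5 hours.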